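A mosquito researcher would naturally assume that variants passing every quality filter are real. Yet viral RNA from an artificial bloodmeal can show many spurious G-to-U changes, probably through oxidation. Scarce errors, spread over a whole genome, can outnumber true variants, and a lopsided mix of substitutions exposes them.

**Worked case**

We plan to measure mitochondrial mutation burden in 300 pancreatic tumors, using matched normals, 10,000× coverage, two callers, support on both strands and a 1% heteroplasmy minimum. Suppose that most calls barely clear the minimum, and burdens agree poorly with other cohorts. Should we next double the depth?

Again, each weak mismatch among countless normal bases is tallied as real, so any consistent bias accumulates, however many reads are added. The crowd near 1% may be the counterpart of the bloodmeal's false diversity, overstating burden severalfold. The signature differs, however: the tumor artifact favors T>G, its cause is unknown, and screening only for oxidation would miss it.

Because such calls can survive deep sequencing and all these filters at 1–5%, recount above 5% instead. Compare that reference spectrum with the 1–2%, 2–3% and 3–5% bins. If T>G forms a fraction p of a bin and r of the reference, at least about (p − r)/(1 − r) of the bin is artifact, assuming that real mutations share one spectrum. Keep 5% unless every added bin resembles the reference.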